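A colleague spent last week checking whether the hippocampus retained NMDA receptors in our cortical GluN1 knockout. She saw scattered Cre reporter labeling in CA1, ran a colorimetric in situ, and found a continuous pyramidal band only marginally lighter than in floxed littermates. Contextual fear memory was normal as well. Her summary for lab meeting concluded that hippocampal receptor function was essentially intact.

Her observations could also fit loss in roughly half the neurons, though that figure is tentative and varies by line. Nonlinear staining can hide mosaic deletion, and remaining cells may support memory. She should score individual cells from several mutants and controls near −77 mV, in magnesium-free solution with 15 µM glycine and GABA receptor blockers. Slow events surviving 20 µM NBQX but abolished by 50 µM D-AP5 mean positive; only fast, NBQX-sensitive events mean negative. Until she has the negative fraction, her summary should say that substantial deletion is possible.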